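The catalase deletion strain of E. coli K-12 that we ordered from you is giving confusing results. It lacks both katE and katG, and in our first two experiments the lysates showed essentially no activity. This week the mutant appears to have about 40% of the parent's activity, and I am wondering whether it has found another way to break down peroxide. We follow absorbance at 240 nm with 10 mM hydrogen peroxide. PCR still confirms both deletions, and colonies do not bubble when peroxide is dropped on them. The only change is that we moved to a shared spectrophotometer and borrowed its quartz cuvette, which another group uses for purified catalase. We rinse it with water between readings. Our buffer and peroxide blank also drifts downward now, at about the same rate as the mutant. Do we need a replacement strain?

No, your strain looks fine. The blank falls as fast as the mutant without containing any lysate, so the mutant's activity is still essentially zero, as the PCR and lack of bubbling suggest. The likely cause is purified catalase stuck to the borrowed cuvette, which water rinses remove poorly.

1. Read fresh buffer and 10 mM peroxide in a quartz or UV-transparent disposable cuvette that has never held catalase. Ordinary plastic and glass are unsuitable at 240 nm. Absorbance should be about 0.44 with a 1 cm path and stay flat for several minutes.
2. Read the same mixture in the borrowed cuvette. Drift in that one alone confirms carryover.
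3. With the owner's agreement, soak it in a cuvette detergent such as Hellmanex according to the instructions, rinse thoroughly, and check that the blank is flat. A dedicated cuvette is the better permanent fix.
4. If both cuvettes drift, remake the solutions in clean vessels, as your stocks may have picked up catalase. If buffer alone drifts, let the lamp warm up for 30 minutes or try another instrument.

Then repeat both strains, since this week's parent rate will also be inflated. Read the mutant before the parent, with blanks between samples, and subtract the blank rate. The mutant does retain the peroxidase AhpCF, but that needs NADH and won't contribute appreciably here.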